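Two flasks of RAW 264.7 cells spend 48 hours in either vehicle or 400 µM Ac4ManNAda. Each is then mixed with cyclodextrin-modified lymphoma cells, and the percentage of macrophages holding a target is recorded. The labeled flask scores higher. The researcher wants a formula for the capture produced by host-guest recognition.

Write labeled capture as baseline + activation + recognition. The middle term exists because labeling alone elevates CD11b and drives CD86 and F-actin to roughly lipopolysaccharide-induced levels, without inducing nitric oxide. Subtracting the vehicle flask removes only baseline.

Labeled macrophages offered unmodified targets give baseline + activation. Therefore, within one labeled batch:

Recognition = modified-target capture − unmodified-target capture.

To attribute the activation, compare markers after vehicle, amantadine (up to 800 µM) and ManNAc (2 mM), all without cyclodextrin. The tag alone should partly mimic labeling, whereas the sugar should not.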